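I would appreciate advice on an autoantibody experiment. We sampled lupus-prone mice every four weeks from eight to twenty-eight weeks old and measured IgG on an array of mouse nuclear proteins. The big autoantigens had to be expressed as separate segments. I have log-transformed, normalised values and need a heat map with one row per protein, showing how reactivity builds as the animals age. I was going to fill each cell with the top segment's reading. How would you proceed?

An immunodominant segment can level off, or saturate the assay, while responses to neighbouring segments are still growing. It keeps first place throughout, so your row would look convincingly constant.

Whether your autoantigens do this needs testing. Correlate each protein's segments pairwise over time within mice, average across pairs and animals, and graph strongly bound proteins whose agreement is only at background level. Wherever a bright, unchanging segment overlies rising ones, fill the row with the mean of every segment's log value, counting the bright one too. A solitary unsaturated responder can keep its maximum.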